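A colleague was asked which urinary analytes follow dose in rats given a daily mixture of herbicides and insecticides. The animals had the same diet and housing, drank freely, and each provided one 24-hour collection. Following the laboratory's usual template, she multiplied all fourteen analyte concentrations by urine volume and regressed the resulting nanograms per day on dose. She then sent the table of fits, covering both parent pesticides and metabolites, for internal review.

Dilution may explain little of the scatter in day-long collections from rats kept alike, and recorded volumes have errors of their own. The template could therefore have weakened most of these fits. Even polar metabolites may lose R² or gain only a few hundredths.

Evidence on this is slight, so she should compare directly. She should refit each analyte using plain concentration in the same rats, then bootstrap animals within dose groups to obtain an interval for the change in R². The table should use concentration wherever amount shows no convincing advantage.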